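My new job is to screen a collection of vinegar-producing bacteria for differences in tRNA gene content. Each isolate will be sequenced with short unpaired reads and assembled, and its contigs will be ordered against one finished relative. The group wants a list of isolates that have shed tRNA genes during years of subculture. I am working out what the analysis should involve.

The usual approach is to subtract each draft's count from the reference's, but that confuses assembly gaps with gene loss. E. coli K-12 drafts from unpaired 400-base reads, Newbler and SynMap miss about half their tRNA genes, chiefly in clusters and rRNA operons at contig breaks. My isolates may well suffer too, by an amount I must measure. I will apply one predictor with fixed settings to the reference, all contigs and each ordered sequence, then compare by locus. I will list a gene as lost only after checking the raw reads.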